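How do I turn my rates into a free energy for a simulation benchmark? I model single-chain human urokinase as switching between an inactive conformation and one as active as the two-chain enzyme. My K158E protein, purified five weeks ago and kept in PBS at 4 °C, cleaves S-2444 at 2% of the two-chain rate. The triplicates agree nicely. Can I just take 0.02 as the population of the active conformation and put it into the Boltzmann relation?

That 2% may mostly count cut molecules, which are outside your equilibrium. K158E blocks plasmin, but urokinase itself seems able to cleave after Glu158 in the refrigerator. If the true population is ten times smaller, your free energy is wrong by about 6 kJ/mol, however tight the triplicates are.

Make new protein and keep it in PBS, pH 7.4, containing 10 mM benzamidine from the end of dialysis. For each session, strip the inhibitor from one aliquot by size exclusion and measure right away, using 100 nM protein and 50 µM S-2444 at 37 °C. The column cannot rescue your old stock, because two-chain enzyme elutes with the precursor.

Divide the blank-corrected rate by that of equimolar two-chain enzyme to obtain f. Your model then gives ΔG = −RT ln[f / (1 − f)]. If fresh protein is indistinguishable from background, you have only a ceiling on f and a floor on ΔG.

Support for this cleavage is slim, and benzamidine's long-term protection is unverified. Check that f holds steady with age and that reducing gels lack 36 and 24 kDa bands.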